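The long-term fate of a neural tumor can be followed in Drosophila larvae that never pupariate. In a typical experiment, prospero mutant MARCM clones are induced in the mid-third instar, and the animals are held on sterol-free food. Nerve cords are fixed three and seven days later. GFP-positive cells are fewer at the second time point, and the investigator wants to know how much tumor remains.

Reporting regression here could mistake unlabelled cells for lost ones. Within about a week, late-induced mutant neuroblasts become quiescent-like, and many lose GFP while retaining Miranda. Stain for Miranda and, without a GFP mask, count every cell in each contiguous cluster of extra neuroblasts. Exclude the solitary normal neuroblasts, located from controls of matching age and diet. Stable totals with a shrinking GFP-positive share indicate label loss. Lineage tracing has not validated this cluster rule, so confirm that both counts agree in young clones and that uninduced animals have no clusters.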